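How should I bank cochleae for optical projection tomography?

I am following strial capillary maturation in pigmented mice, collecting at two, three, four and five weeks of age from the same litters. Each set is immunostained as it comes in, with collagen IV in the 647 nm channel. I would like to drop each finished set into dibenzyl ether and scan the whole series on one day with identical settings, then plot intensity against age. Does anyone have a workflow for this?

Change the storage plan, because your youngest ears would spend three weeks longer in dibenzyl ether (DBE) than your oldest. Past a week or two in that solvent, the stria itself starts fluorescing at 647 nm, and even more reliably at 790 nm. The glow keeps building and can beat the real stain, so you could obtain a convincing but false decline with age. A durable dye is no protection, and neither random scan order nor subtraction of nearby background helps. Because the change is in the tissue, tomography will record it too.

For one scanning day, bank in ethyl cinnamate (ECi), which keeps label and background stable over several weeks. More pigment survives, so make sure a pilot ear shows its capillaries.

Work without rocking or shaking to keep the organ of Corti whole. Cut away surplus bone and vessels, then set each ear in 1% low-melt agarose with its modiolus at right angles to the light path. Take it through 20, 40, 60, 80 and 100% ethanol at an hour apiece, inverting now and then. Leave it overnight in new 100% ethanol and at least overnight in ECi. Bank it there at room temperature, away from light.

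If you need DBE, scan each age separately within a week of clearing. Begin dehydrating roughly three days beforehand. Then use two parts dichloromethane to one part alcohol for three hours, neat dichloromethane for 15 minutes twice, and DBE for around a day. Allow an hour or more of equilibration if scanning in ECi. Uncleared ears could wait in the dark at 4 °C in PBS with azide, though neither that nor lengthy banking in ECi after DBE has been tested.

The time window is a qualitative estimate from one pigmented strain. Find yours by including ears without primary antibody at every age and graphing regional brightness against days stored for each channel. Stop short of where their strial signal climbs.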